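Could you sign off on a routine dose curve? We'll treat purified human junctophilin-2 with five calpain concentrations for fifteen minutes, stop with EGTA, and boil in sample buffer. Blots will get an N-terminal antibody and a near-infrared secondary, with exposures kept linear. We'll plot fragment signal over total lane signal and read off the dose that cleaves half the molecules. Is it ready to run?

Look at what your vertical axis assumes: that a molecule is just as bright after cutting as before. When conversion changes how well something is detected, half the signal no longer marks half the material. Linear imaging faithfully records that imbalance.

With junctophilin-2, an N-terminal antibody can pick up short fragments more readily than large forms. The reason isn't known, and I can't give you a size for the effect. If yours has that preference, the curve will cross 50% early and you'll underestimate the dose needed.

I'd add one thing first. Even boiled proteins with an identical epitope can blot with very different efficiencies, so run each digest on a Coomassie gel too, at loads where staining is linear. Identify the bands by mass spectrometry and divide their stain intensities by sequence-calculated masses, since migration can mislead. Compare those approximate molar shares with the blot's shares for the same forms. If they agree within error, keep your plot. Otherwise, divide each blot band by its own signal per mole before fitting.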